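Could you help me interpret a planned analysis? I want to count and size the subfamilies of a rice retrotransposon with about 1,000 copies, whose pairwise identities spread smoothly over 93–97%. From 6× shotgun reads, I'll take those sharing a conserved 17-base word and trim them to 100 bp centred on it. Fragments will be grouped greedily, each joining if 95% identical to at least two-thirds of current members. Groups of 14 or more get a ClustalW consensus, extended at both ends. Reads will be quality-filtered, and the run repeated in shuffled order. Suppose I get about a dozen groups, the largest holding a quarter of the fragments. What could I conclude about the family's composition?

Reading groups as subfamilies assumes that identity over 100 bp represents identity between whole elements, and that 95% marks a natural gap. Here the cutoff lies in the middle of a smooth distribution. Two copies that are 95% identical overall differ at about five positions per window, with a standard deviation of roughly two. That sampling variation is as large as the entire stated spread, and quality filtering cannot remove it.

Even a single burst of copies mutating independently would therefore be divided. Fragments that happen to have few mutations in the window would collect in a large group, while others would form smaller groups around early founders or remain unassigned. Since each copy contributes about five usable reads, just three similar copies can meet the minimum of 14. Shuffling may change membership while giving similar group counts and sizes, because the same cutoff is acting on the same distribution. Extension does not validate the groups either, as several may converge on the same ancestral sequence.

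Converting read shares into copy shares also assumes that losses cancel. Average coverage largely does cancel, but retention of the exact word may not. At roughly 2.5% divergence from an ancestor, only about 65% of copies would retain a typical 17-base word. A conserved word will do better, but still favours younger copies and can miss a lineage altogether.

The dozen groups would thus establish neither a dozen subfamilies nor a dominant one of about 250 copies. They are most likely slices of a continuum, compatible with one closely related family whose substructure is unresolved. Counting subfamilies requires diagnostic variants that occur together across full-length reads or assembled copies, with each insertion counted once where possible. Running simulated reads from a single unstructured family through the same procedure would show how many groups the method alone creates.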